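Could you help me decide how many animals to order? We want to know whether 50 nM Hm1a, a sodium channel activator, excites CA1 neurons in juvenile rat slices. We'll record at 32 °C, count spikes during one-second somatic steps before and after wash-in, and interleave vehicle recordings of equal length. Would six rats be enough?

Rundown is the usual concern, but your vehicle recordings will reveal that. Before counting animals, notice that your test signal enters downstream of where natural input arrives. Such a test can miss changes in the stages it skips, however often you repeat it.

Here the pipette probably bypasses dendritic amplification of synaptic input. In juvenile mouse CA1, Hm1a can leave step firing unchanged while raising single-shock spike probability in oriens interneurons and wild-type pyramidal cells, even with inhibition intact. I suspect the same in rats, so you could spend six animals on a false negative.

Run a pilot with synaptic drive alongside your steps. Stimulate the Schaffer collaterals without blockers, adjusting for each cell until ten shocks at 1 Hz give four to six spikes. Keep that intensity fixed through drug or vehicle, and repeat. If rats behave like mice, probability should rise beyond the vehicle drift. Base your order on the size of that change and its variation between animals.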